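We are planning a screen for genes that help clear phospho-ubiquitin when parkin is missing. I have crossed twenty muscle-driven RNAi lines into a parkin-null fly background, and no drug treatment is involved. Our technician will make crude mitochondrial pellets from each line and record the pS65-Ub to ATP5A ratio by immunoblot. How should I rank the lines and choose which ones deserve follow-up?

Your ranking will only be useful if the samples retain the accumulated mark, so change the preparation first. In parkin nulls it lies on distended, disrupted mitochondria, and crude pellets capture little of the excess, probably because those organelles sediment unusually. A knockdown could therefore change total pS65-Ub unnoticed, or appear to be a hit merely by changing recovery. ATP5A cannot correct this because the affected mitochondria are depleted of it.

Bead-beat 5–20 whole, age-matched flies per sample in 180 µL of cold RIPA containing protease and phosphatase inhibitors. Allow 10 minutes on ice before clearing at 21,000 × g for 5 minutes, then clear the supernatant for another 10. Blot 30 µg.

On every gel, include parkin nulls carrying control RNAi, wild types and Pink1 nulls. Confirm that the first clearly exceeds the other two. Score each line as its pS65-Ub per unit of total-protein stain, divided by the same quantity for the parkin-null RNAi control. Prioritise shifts that repeat across independent crosses, and verify them by immunostaining flight muscle.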